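After an hour beside a reactive bone ceramic, red blood cells can be almost all intact. After a day, many may have burst, possibly because the material keeps altering the fluid. The customary short test therefore makes damaging and gentle scaffolds look alike.

In an immune assay, stimulated blood emits light as white cells produce oxidants. Several mammals peak within a quarter of an hour, but horses take nearly an hour, for reasons unknown. Stopping early understates their response. These cases need share no chemistry, since both simply end observation while the effect is growing.

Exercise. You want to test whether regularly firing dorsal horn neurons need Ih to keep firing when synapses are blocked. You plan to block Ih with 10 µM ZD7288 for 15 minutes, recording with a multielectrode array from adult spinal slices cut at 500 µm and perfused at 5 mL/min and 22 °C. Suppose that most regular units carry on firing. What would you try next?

Solution. The disappointment would rest on one observation, timed by a convention from other conditions. Such an observation cannot distinguish a treatment that fails from one that has barely begun.

Fifteen minutes comes from thinner, warmer slices, much as a short light recording comes from other species. The firing units correspond to the red cells that have yet to burst. In this preparation, almost complete block can take 70–90 minutes, probably owing partly to slow penetration. Abandoning the drug now could discard a workable tool, while raising the dose would risk more effects on other targets.

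Keep the concentration at 10 µM, extend the application to 90 minutes and assess firing during the last five. Run equally long vehicle recordings, and track spike waveforms so that a lost unit is not counted as silenced. The duration is only a starting estimate. To refine it, voltage-clamp a few neurons at the same depth, temperature and flow, plot the fraction of Ih blocked against time, and adopt the exposure where the curve flattens near complete block.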